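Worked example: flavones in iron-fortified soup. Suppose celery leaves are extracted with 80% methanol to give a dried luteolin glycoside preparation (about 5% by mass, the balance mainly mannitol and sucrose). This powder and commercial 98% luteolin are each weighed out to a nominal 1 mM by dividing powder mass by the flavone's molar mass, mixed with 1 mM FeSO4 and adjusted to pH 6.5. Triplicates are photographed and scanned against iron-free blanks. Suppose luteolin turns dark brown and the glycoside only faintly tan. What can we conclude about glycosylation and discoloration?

I begin with what lands on the balance. Aqueous methanol extracts mannitol and sucrose along with the flavones, and the calculation counts all that mass as glycoside. At 5% purity, the nominal 1 mM is really about 0.05 mM, against 0.98 mM luteolin. Even with identical iron chemistry, roughly twentyfold less ligand could easily turn dark brown into faint tan. Iron-free blanks cannot correct for that.

Do the sugars do anything else? Mannitol and sucrose bind iron weakly at pH 6.5, so at roughly millimolar levels I expect little competition with the flavone. The iron itself matters more: it is now in twentyfold excess and can oxidise in air to yellow-brown hydroxides, so some of the tan may not involve the glycoside at all.

I can conclude nothing about glycosylation from this comparison, because the concentration error is sufficient to explain it. I would remove the sugars on a C18 cartridge, quantify the glycoside by HPLC, and repeat at equal true concentrations with an iron-only control. A quick check is 0.05 mM luteolin with 1 mM iron, which I expect would also look only faintly coloured.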